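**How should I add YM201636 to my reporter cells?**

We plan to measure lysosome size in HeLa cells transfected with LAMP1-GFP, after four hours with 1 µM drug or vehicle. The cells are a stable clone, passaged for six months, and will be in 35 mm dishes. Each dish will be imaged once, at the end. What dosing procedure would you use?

**Best answer**

People often worry about light damage, but a single final exposure gives it little chance to affect size.

Drugging transfected cells does raise the question of carryover, because remnants of one procedure can spoil the next. YM201636 can precipitate with transfection reagents, reducing the dose while still allowing vacuoles, so freshly transfected cells need at least three washes in complete medium. That requires reagent in the dish, however, and yours has been diluted away over six months of passaging.

An ordinary medium change will do. Dilute the drug to 1 µM in warm complete medium, aspirate, add about 2 mL and start your four hours. Handle the vehicle dishes the same way, with matched DMSO.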